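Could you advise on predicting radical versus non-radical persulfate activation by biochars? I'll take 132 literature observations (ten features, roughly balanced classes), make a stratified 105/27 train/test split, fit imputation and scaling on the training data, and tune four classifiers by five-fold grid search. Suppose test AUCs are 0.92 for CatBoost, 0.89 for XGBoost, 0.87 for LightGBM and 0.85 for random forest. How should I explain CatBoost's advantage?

The number that stands out is the 27 test observations. With about 13 in one class and 14 in the other, AUC is the fraction of roughly 182 pairs ranked correctly. CatBoost's 0.03 lead over XGBoost amounts to five or six pairs, which a single observation moving in the ranking could supply. Even its lead over random forest is only about 13 pairs, or one badly misplaced sample.

The standard error of each AUC is roughly 0.06–0.08. Sharing a test set makes the models' errors correlated, which tightens the comparison somewhat, but gaps this small could easily reverse with another split. Fitting the preprocessing on training data was correct, but does nothing to reduce that sampling noise.

You therefore have no established advantage to explain, and crediting ordered boosting or symmetric trees would attach a mechanism to what may be luck. To compare the models, run repeated nested cross-validation on all 132 observations, using identical outer folds and keeping preprocessing and tuning inside them. Keep observations from the same paper together, since they often share biochars and conditions. Then examine the paired differences, remembering that repeated folds are not independent.

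For now, report that all four classifiers discriminated well on this split, with AUCs of 0.85–0.92, and that the test set is too small to rank them. If they remain close, choose the one that is simplest to use and interpret.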